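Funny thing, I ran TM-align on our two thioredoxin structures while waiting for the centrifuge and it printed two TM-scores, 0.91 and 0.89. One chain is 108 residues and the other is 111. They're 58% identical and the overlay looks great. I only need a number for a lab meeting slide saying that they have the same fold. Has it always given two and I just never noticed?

Yes, two scores is TM-align's normal output, and yours both say that the proteins have the same fold. It reports the same alignment normalized by each chain's length, so the 0.91 goes with the 108-residue chain and the 0.89 with the 111-residue chain. They're close because the lengths are nearly equal.

For the slide, I'd put "Same fold: TM-score 0.89, 58% sequence identity" beside the overlay, with "TM-align, normalized by the longer chain" in small print. That is the more conservative of the two numbers. If anyone asks about the scale, 1 is a perfect match and anything above about 0.5 generally indicates the same fold.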